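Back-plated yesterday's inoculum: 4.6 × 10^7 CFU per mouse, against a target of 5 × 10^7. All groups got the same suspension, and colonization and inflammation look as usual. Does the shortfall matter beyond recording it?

No, it doesn't matter. You were 8% under target, which is within ordinary dilution and plating error: a count of 100 colonies carries about 10% sampling error alone. All groups received the same suspension and the infection behaved as usual, so your comparisons stand. Record 4.6 × 10^7 CFU as the delivered dose and prepare the next inoculum the same way.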